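A chemist comparing how peptides mix in fibres would naturally assume that using the same dyes throughout cancels their influence. Yet exchanging the dyes between peptides can alter the apparent mixing, probably because each peptide's interactions are disturbed differently. Holding a label constant does not hold its effect constant.

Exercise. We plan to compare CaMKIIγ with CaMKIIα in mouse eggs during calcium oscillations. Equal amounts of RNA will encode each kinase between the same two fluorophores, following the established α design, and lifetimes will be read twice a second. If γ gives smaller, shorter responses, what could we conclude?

Solution. The isoforms correspond to the peptides, the fluorophores to the dyes, and the holoenzyme to the fibre. Unlike the dye bias, this one has an expected direction. CaMKII subunits prolong activity by phosphorylating their neighbours, so impaired assembly should make γ look falsely transient.

So far, only the sensors would be shown to differ. A design that preserves α holoenzymes seems to disrupt β, which is reason to check γ. Size each sensor from HEK293 lysate on Superose 6, detecting fluorescence, against a singly tagged version of the same isoform. If extra late peaks appear and a denaturing gel excludes cleavage, change linkers or add untagged subunits. Repeat sizing and imaging, and calibrate amplitudes, before assigning either difference to the isoform.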